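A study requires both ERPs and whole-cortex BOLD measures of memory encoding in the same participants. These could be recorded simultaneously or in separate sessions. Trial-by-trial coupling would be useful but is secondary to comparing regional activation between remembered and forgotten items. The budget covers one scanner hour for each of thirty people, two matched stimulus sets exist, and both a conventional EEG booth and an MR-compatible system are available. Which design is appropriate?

I would record them in separate sessions, with fMRI in the scanner and ERPs in the booth. The main comparison needs good signal across the cortex, and an EEG cap can cause local signal loss, while gradient and pulse artefacts degrade the small, slow ERP effects of subsequent memory. Your matched sets remove the main obstacle, which is that nobody can encode the same items afresh twice.

Counterbalance session order and stimulus set, with visits about a week apart. Use intentional encoding in both, since a memory test can only be a surprise once. Keep timing and retention delay the same.

Spend the scanner hour on setup, a structural scan, a field map and about 35 minutes of encoding, perhaps 240 to 300 items with jittered intervals, and test recognition outside. Pilot the difficulty to give at least 40 remembered and 40 forgotten trials after artefact rejection. Collect confidence ratings so that lucky guesses can be separated from real memories.

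You lose trial-by-trial coupling, although you can still relate the two effects across people, with limited power at thirty. Simultaneous recording becomes the better choice if coupling turns into a primary aim or participants cannot return. In that case, fit the cap before the scanner hour starts and pilot cap-on temporal SNR, particularly beneath the cable bundle. Check each person's analysis mask too, since dimming there can make SPM exclude cortex, which then looks inactive on the group map.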